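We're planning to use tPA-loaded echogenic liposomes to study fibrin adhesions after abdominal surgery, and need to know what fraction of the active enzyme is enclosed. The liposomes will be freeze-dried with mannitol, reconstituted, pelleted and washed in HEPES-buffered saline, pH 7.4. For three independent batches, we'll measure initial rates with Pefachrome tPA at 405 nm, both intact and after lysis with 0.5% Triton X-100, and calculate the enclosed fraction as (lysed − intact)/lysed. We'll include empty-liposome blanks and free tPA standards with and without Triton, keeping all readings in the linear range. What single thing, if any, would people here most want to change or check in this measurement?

Let's start with what the subtraction needs. Triton must release all the enzyme without changing its activity, turbidity must not masquerade as product, and the intact rate must come only from external tPA. At assay dilutions, 0.5% Triton should be ample, and our matched standards account for its effect on activity. Empty-liposome blanks and initial rates largely deal with scattering.

That leaves us assuming that the substrate stays outside. A charged peptide should cross a sound bilayer slowly, but we have freeze-dried these bilayers with mannitol, which crystallizes and protects membranes poorly. The resulting defects are thought to help trap the air that makes the particles echogenic. Some may reseal on reconstitution, but we do not know that they all do.

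Suppose a remaining defect admits a substrate of several hundred daltons while retaining an enzyme of roughly 65 kilodaltons. The enclosed tPA stays with the pellet through washing, yet contributes to our intact rate. If 80% were enclosed and it worked at three quarters of its lysed rate, we would report only 20% enclosed. Fast substrate entry would give linear traces, and three batches could agree closely. None of our controls distinguishes this from tPA bound to the outer surface.

We therefore need a probe of accessibility that is much larger than the substrate. Active PAI-1, at roughly 45 kilodaltons, rapidly inhibits exposed tPA and should be largely excluded by membranes that retain the enzyme. If it abolishes the intact rate, our subtraction is supported. If substantial activity persists, we have been counting protected enzyme as external.

Underestimating enclosure through substrate entry is plausible enough that we should run this check before trusting the formula. We would add excess PAI-1 to intact liposomes from each batch, confirming that the same dose silences a lysed aliquot. Any resistant activity then comes out of the intact term, and we report the result as the inhibitor-protected fraction.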